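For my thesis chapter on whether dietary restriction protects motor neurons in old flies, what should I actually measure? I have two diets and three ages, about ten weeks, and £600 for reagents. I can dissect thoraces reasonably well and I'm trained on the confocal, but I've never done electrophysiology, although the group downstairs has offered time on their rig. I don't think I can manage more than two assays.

I'd measure flight performance and the structure of the motor terminals on the dorsal longitudinal flight muscles, in the same flies. That gives you function and anatomy using skills you already have.

For flight, drop about 50 flies per diet and age into a cylinder and record landing height, catching them in a way that leaves some fit to dissect. Then stain ten randomly chosen thoraces per group with fluorescent anti-HRP, anti-Synapsin and phalloidin. Identify boutons by HRP alone and make the percentage retaining Synapsin your main measure, scored blind against a threshold from young flies and averaged per fly. Record neurite length per muscle area too, but ageing arbors can stay long or grow while losing synapses, so length alone can't show protection. Diet may affect either measure, so look at both. HRP and phalloidin should take most of your £600, so borrow anti-Synapsin and a secondary, or get the inexpensive 3C11 from DSHB.

Start ageing now and sample at about days 7, 28 and 45 at 25°C, which leaves time to raise the flies and finish imaging. Use one sex, at least five vials per group, and twice the flies you need for the oldest age. Log deaths at each flip to check that your restriction is working. Protection means a slower decline, so test the diet by age interaction.

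The weakness is that flight also reflects muscle condition and body weight. If your claim must be about neuronal function, and someone downstairs already records from the giant fibre pathway and will train you, replace flight with following frequency at 100 Hz. Otherwise, ten weeks is too tight.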